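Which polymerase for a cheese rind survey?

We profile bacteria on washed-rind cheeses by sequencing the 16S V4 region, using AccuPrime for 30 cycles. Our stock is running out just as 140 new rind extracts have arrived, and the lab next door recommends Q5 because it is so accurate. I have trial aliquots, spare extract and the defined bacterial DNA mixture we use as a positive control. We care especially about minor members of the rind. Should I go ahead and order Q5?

Measure how many chimeras each enzyme makes before you order. Advertised accuracy describes how often a polymerase inserts the wrong base. Chimeras form when an unfinished strand primes on a related organism's template, and fidelity does not predict that. Q5 could halve your raw base errors while raising chimeras from around one read in a hundred to nearly one in ten.

That would be a poor trade. Denoising removes roughly nine tenths of base errors, but chimera callers miss many hybrids, and the survivors look like minor rind species.

Your positive control is a mock community, so use it as follows.

1. Amplify the mock and a few typical rind extracts with both enzymes, at 30 cycles and at lower numbers. KAPA HiFi is another good candidate for few chimeras, although it can give low yields and abundant primer dimers.
2. Record yields and sequence the products.
3. Generate all possible two-parent chimeras from the mock's known V4 sequences. Before any chimera removal, flag mock reads that are at least three bases closer to a chimera than to any single reference.
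4. Calculate the chimera percentage as 100 × flagged reads / total reads. This is where the enzymes are likely to differ most.
5. Calculate base errors on the unflagged reads, before and after denoising.
6. Run your usual chimera caller on the same mock reads and see what fraction of the flagged ones it finds. A small percentage removed may just mean poor detection.
7. Choose on chimeras, denoised errors and usable yield. Use the fewest cycles that give enough product, since both artefacts build up with cycling, and set a new quality baseline if anything changes.

The evidence behind these brand expectations is narrow, and buffer and cycling conditions may contribute. The gaps may also differ in real rinds, which is why your own extracts belong in the test.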